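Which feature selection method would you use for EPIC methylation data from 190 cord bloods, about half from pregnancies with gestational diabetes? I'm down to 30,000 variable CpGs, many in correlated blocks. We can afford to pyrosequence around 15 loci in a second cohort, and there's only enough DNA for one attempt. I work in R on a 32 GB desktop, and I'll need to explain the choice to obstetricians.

I'd use elastic net stability selection on regions of neighbouring CpGs. It favours reproducible signals, suits pyrosequencing and will run comfortably on your desktop.

1. Remove cross-reactive and SNP-affected probes, then average nearby correlated CpGs so they don't split votes. Keep isolated CpGs as single loci.
2. Run glmnet with alpha 0.5 on M-values in 500 stratified half-samples, admitting about 30 loci each time. Include sex, gestational age, batch, maternal BMI and estimated cord blood cell proportions, including nucleated red cells, as unpenalised covariates.
3. Rank loci by selection frequency, aiming for at least 60%. Prefer methylation differences near five percentage points or more, since smaller ones approach assay noise.
4. Design about 20 assays and test them on spare discovery DNA and methylation standards before touching the second cohort.
5. Fix the best 15, their expected directions and the analysis in advance. Check power assuming effects shrink by half.

If you want individually replicated associations more than a predictive panel, limma followed by DMRcate on all quality-filtered probes is better. It's also my fallback if few loci are stable, which is quite possible with 190 samples.

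You can tell the obstetricians, "We repeated the search in 500 random halves of the babies and kept the sites that came up most consistently."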